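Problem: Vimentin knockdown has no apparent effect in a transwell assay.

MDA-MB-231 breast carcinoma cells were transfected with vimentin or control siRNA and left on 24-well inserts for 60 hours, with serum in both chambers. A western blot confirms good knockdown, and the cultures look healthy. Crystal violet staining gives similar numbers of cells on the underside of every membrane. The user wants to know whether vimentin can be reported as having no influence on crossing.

Count the cells in the wells beneath the inserts before reporting anything. Staining shows only those that crossed and held on. Losing vimentin can weaken anchoring, so extra cells may collect below an unchanged membrane, particularly in long incubations with serum above.

1. Remove the inserts carefully, spin down the lower medium, and count live cells.
2. Fix each floor in 70% ethanol, give it two gentle PBS washes, and score about eight random fields at 100×.
3. Calculate totals as mean cells per field × surface area ÷ field area. Adding raw field counts underweights a 24-well floor about sixfold against a 6.5 mm membrane.
4. List the underside total, U, beside the floor plus floating total, D. Compare U + D between siRNAs under identical serum conditions.

If D is negligible in both groups, the original readout stands. If knockdown raises D alone, more cells have accumulated past the filter. Check viability and repeat with mitomycin C titrated to halt division without killing.

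If the plate is gone, report only that underside retention was similar, and rerun the assay.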